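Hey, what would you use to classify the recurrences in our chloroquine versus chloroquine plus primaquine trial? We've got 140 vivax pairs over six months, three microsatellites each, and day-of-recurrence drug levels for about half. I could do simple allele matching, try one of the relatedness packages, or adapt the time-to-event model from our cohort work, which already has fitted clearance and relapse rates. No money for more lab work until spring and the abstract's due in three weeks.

For the abstract, I'd use allele matching, calling pairs homologous, heterologous or indeterminate, with chance-match probabilities from your day-zero allele frequencies. Lead with all recurrences by arm, since heterologous ones can still be relapses and homologous ones can be relapse or recrudescence.

Where you have levels, flag recurrences with chloroquine plus desethylchloroquine above 100 ng/ml in whole blood as probably resistant, whatever the genotype.

For the paper, adapt your time-to-event model, refitting relapse by arm and allowing for chloroquine prophylaxis, then use its probabilities as priors in Pv3Rs. If your cohort was typed at one locus, check its clearance and relapse rates by simulation before reusing them, since mistaking long infections for repeated relapses can inflate both. I wouldn't rely on relatedness alone, because three markers say little about siblings. Save DNA to add another five or so in spring, starting with the ambiguous pairs.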